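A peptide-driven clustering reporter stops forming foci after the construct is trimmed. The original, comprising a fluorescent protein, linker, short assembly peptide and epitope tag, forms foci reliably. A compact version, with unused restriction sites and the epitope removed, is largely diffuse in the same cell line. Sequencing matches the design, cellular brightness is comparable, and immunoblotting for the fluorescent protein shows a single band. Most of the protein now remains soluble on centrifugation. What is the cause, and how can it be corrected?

Most likely, removing the epitope left the peptide at the extreme C-terminus, where short β-sheet tags such as Y15 can assemble poorly. Restore the epitope after it, or move the peptide to the N-terminus with a short glycine linker. HA is a suitable tail, but others may not substitute, and other peptide classes may behave differently.

The mechanism is uncertain. Possible contributors are:

1. Losing the epitope changed the charge balance or removed hydrophobic contacts.
2. Losing the restriction sites shortened the spacer, letting the fluorescent protein obstruct packing. Restore the length with a flexible linker.
3. The exposed peptide gets clipped, a change too small for your blot to resolve. Check by intact mass.

To confirm, add back the epitope and the site-encoded residues separately, then compare foci and pelleting with the original, compact and N-terminal versions at matched brightness. If nothing rescues, keep the original protein sequence and remove unwanted sites with synonymous changes.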